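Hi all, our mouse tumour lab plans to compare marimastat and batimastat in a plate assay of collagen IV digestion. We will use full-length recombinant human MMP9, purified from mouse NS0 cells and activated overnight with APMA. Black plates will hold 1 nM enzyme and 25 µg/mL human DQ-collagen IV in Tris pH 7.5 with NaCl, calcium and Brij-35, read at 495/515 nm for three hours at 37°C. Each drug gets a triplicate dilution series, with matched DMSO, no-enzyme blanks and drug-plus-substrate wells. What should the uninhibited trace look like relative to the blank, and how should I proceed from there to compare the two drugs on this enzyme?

DQ-collagen carries enough fluorescein to quench itself, and cleavage separates the labels. I therefore expect the uninhibited trace to climb above a fairly flat blank, roughly linearly at first, though perhaps modestly at 1 nM enzyme.

What else could make it climb? Spontaneous unfolding or dye release at 37°C would also occur in the no-enzyme blank. Labelled, extracted collagen probably contains denatured regions that a gelatinase cuts readily, so the signal would not establish digestion of native basement membrane. For comparing two active-site inhibitors on the same substrate, however, that makes little difference.

A protease carried over from the NS0 cells would also release fluorescence, and these broad-spectrum drugs could inhibit another MMP. But a contaminant at a few percent of this preparation would be present at tens of picomolar and would have to be far more active than MMP9 to dominate. Nothing here suggests that, and a non-metalloprotease would reveal itself as activity persisting at saturating drug.

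A flattened trace could mean optical quenching instead of inhibition, but the drug-plus-substrate wells check for gross interference, and neither compound should absorb appreciably at 495 nm at these doses. Solvent effects are matched. Failed activation, or inhibition by copurified TIMP, would show up as a weak uninhibited trace, while residual APMA is diluted and common to both series.

That leaves enzyme concentration. From memory, both drugs inhibit MMP9 in the low nanomolar range, near enough to 1 nM that binding depletes some free drug. This can compress a potency difference, but it can be handled in the fit. If both midpoints approached half the active enzyme concentration, I would call them unresolved.

I see little risk of a misleading comparison and would go ahead as planned. I would take blank-subtracted slopes from the early linear region, normalise to DMSO, and compare apparent inhibition constants from a tight-binding fit.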